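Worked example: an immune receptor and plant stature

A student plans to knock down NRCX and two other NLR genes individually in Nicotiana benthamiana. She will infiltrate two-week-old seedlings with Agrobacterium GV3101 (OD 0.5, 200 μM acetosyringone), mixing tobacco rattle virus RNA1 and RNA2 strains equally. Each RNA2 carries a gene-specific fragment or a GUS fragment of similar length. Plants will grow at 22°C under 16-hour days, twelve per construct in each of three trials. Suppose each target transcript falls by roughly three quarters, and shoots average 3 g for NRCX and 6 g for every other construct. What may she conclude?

Shoot mass responds to almost anything that stresses a plant, so let's ask what we would see if NRCX had no bearing on growth. Agrobacterium, tobacco rattle virus and the silencing response can all reduce size, but the GUS plants experience those too, with a similar insert length. We would expect every group to weigh about 6 g. For the procedure to explain 3 g, it would have to act much more severely with just one fragment. Two other NLR constructs achieve equal knockdown with no loss of mass, which makes that explanation unlikely.

Could the fragment silence something else? NRCX has related NRC genes, and shared stretches of roughly 21 nucleotides can cause cross-silencing. However, the fragments are gene-specific, and an unintended target would have to fall enough to halve growth. That is a small residual possibility, which a second, non-overlapping fragment could address.

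She may conclude that knocking down NRCX roughly halves shoot mass under these conditions, so normal NRCX expression is needed for full growth. Comparable knockdown of the other two genes has no detectable effect on mass, although their remaining quarter of transcript might be sufficient for function. We cannot tell from weight why the plants are small. Inappropriate immune activation is a sensible next hypothesis, which she could test with defence markers and by asking whether removing related helper NLRs restores growth.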